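On a flow cytometer, normal mouse immune cells stained for the protein LRRK2 can overlap cells that lack its gene altogether. The same stain works on human cells. Mice probably have too little of the protein to clear the background, so swapping antibodies may achieve nothing.

Touch testing has a similar blind spot. Filaments of graded stiffness that make a rat withdraw its paw are often too soft to draw a flinch from its chin while it eats. Stiffer ones show that the chin does respond.

Each test was scaled to an easily detected target, and turns a difference of degree into an apparent absence. We ask liposome users to bear this in mind when ordering.

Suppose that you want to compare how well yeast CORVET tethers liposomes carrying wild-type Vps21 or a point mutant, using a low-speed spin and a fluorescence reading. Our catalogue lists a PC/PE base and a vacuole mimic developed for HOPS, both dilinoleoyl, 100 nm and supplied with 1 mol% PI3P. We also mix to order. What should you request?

Both stock items fix an ingredient at a level never chosen for your protein, and a responder whose threshold lies higher will give next to nothing. Here HOPS is the human cell or the paw, and CORVET is the mouse cell or the chin. Both Rabs would look ineffective, concealing any difference between them. As with the filaments, the input itself can be increased.

Request a custom mix, because efficient tethering by yeast CORVET takes about 10 mol% PI3P. Adding that to the PC/PE base won't work. Specify the complete background, with PC reduced to compensate: in mol%, dilinoleoyl PC 37.6, PE 18, PS 4.4 and PA 2, plus soy PI 18, long-chain PI3P 10, ergosterol 8, diacylglycerol 1 and fluorescent PE 1. Order enough for buffer-only and Rab-free controls.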